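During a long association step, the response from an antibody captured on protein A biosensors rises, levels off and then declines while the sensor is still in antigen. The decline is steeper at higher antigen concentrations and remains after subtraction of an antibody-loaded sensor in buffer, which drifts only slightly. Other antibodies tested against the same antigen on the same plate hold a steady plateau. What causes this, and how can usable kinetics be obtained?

Antigen binding is most likely causing this antibody to leave the protein A, a loss that a buffer reference cannot reproduce. The mechanism is uncertain: antigen may alter the Fc's conformation or weaken protein A's grip on a VH3 Fab. A raw signal finishing below the reference strongly supports antibody loss, though staying above doesn't exclude it.

1. Couple the antibody covalently to amine-reactive sensors, or use lightly biotinylated antibody on streptavidin, loaded to 0.5 to 1 nm. Anti-Fc capture may work, but check it against covalent coupling, since a plateau can hide binding offset by loss.
2. If the decline persists, immobilize the antigen and use Fab as the analyte.
3. If protein A is unavoidable, lower the loading and antigen concentrations and shorten association. Treat those constants as approximate, because antibody loss depresses plateaus and can inflate apparent rates even before the trace turns down.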